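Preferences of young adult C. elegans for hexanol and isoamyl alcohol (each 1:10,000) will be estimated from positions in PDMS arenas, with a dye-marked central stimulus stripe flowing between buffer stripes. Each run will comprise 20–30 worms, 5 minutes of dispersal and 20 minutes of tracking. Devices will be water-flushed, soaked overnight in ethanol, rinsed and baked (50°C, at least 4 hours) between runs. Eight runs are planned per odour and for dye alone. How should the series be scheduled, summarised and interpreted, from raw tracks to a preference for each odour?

More worms in the odour stripe than in a dye-only stripe will indicate attraction, and fewer will indicate avoidance. The 24 runs will be scheduled in eight blocks, each containing all three conditions in random order, with devices rotated among conditions. After discarding the dispersal period and non-worm tracks, we will locate the stripe from the dye and calculate the fraction of worm-time inside it over 20 minutes. The index will be inside density minus outside density, divided by their sum, which corrects for area and runs from −1 to +1. Each run is one replicate. Each odour will be compared with dye alone within blocks, with 95% confidence intervals and Holm correction for the two tests.

Because PDMS absorbs small molecules, leftover odorant or ethanol could in principle steer later worms. It would have to survive cleaning and then form a pattern that competes with the fresh stripe. However, both odorants are dilute and readily extracted by overnight ethanol, and rinsing and hours of baking drive off the ethanol, which contacted the whole arena evenly. Continuous flow sweeps away remaining traces, and dye-only runs share the same devices.

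Carryover is therefore too small to alter the reading. An odour-minus-dye difference reliably above zero means attraction, one below zero means avoidance, and an interval spanning zero means no preference was detected at 1:10,000.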